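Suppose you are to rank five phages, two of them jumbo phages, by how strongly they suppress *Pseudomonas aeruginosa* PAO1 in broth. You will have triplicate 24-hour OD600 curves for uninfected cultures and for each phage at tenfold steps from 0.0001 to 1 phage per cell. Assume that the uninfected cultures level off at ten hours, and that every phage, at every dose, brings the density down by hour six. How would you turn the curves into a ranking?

**Question 1. When can the conventional virulence index mislead, and does that apply here?**

The index uses each curve only until the uninfected control enters stationary phase. Some *P. aeruginosa* jumbo phages lyse cultures after that point, and they receive very low scores because their lysis is never counted. That is the reason to integrate over 24 hours in a host range screen.

Here there is one host, and the complete curves show all five phages lysing it at least four hours before the plateau. The usual window contains every collapse. Being a jumbo phage does not by itself make a phage a late lyser, so the conventional index is appropriate.

**Question 2. How do you calculate the ranking?**

1. Subtract the medium blank from every reading.
2. Use the trapezoid rule to find the area under each curve from infection to ten hours.
3. At each dose, calculate local virulence as 1 − (infected area ÷ uninfected area). Zero means no suppression, and values near one mean almost complete suppression.
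4. Plot local virulence against log₁₀ of the number of phages per cell, which runs from −4 to 0.
5. Divide the area under this plot by its theoretical maximum, which is 4 for this range. The result is the virulence index.
6. Repeat for each replicate, and report the mean and spread for each phage.

Keep the window and dose range identical for all five so that their scores are comparable.

**Question 3. If a jumbo phage comes last, should you rescore it over a longer period?**

No. Its lysis has already been counted, so its position reflects slower or weaker suppression of PAO1 under these conditions. The ranking does not describe other strains, but you were not asked about them. Integrate to ten hours and rank all five by the conventional index.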